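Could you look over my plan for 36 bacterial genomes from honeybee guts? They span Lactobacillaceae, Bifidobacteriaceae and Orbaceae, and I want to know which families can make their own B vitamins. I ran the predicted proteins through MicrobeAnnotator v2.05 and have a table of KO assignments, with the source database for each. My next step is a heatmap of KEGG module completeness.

Most people would keep the KOfam calls and plot them, but your version accepts any hit to a profile lacking a bit score threshold, however poor, which inflates completeness. Find those KOs in your release's ko_list file and remove them first. Restore a hit only if it scores at least as high as the profile's lowest-scoring training sequence.

Then recover divergent homologs from unfiltered results. For each unannotated protein, gather hits with e-values at most 1e-5 and scores at least half their thresholds. Assign a KO only when they all agree, then recalculate completeness.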